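Dear colleague,

Anyone running a yeast two-hybrid test expects binding partners to give growth, since the strain is built that way. Yet a pair can bind and leave the plate bare, probably because the cell destroys one protein too quickly.

Someone crossing fungi expects each fused pair to found a colony. Mutants that cannot unite their nuclei may fuse normally and found far fewer, probably through arrest afterwards. Both tallies run low because success at the first step doesn't ensure the next.

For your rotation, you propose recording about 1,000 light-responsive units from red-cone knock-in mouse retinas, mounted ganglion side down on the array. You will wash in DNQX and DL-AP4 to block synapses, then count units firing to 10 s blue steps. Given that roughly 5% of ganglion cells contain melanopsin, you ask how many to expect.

Your first step is a melanopsin current, and your colony is a spike train. Without synaptic drive, weaker currents probably never produce one. You may see nearer 17 cells than 50, probably mostly M1, and wrongly blame your dissections. That figure comes from experience, which isn't uniform among labs, so please test it.

Ahead of the drugs, alternate 10 s steps of cone-matched lights, rich and poor in melanopsin excitation, both saturating rods. Select units whose late firing favours the rich light without a matching preference at onset. If blockade is undercounting, these should be largely different cells. Keep those passing either test as your putative melanopsin population.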